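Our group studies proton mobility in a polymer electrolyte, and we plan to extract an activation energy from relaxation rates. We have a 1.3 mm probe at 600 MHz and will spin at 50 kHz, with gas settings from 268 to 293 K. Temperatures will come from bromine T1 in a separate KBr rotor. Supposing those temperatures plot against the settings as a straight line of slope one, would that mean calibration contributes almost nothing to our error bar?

It would show that T1 follows your controller, but it would not establish the sample's temperature span. At 700 MHz, with a 1.3 mm probe and settings of 263–283 K, external KBr can give just such a match by T1, while that span is about half again as large as the one from its chemical shift. The two can also be about 10 K apart in absolute terms. A span discrepancy that large changes an activation energy by roughly the same factor, however good the fit looks.

Outcomes vary from lab to lab, and your field and range are different, so treat this as a risk to test and don't borrow those numbers as corrections.

First, tie the ⁷⁹Br shift to a known temperature that doesn't come from T1. Then pick three settings, such as 268, 280 and 293 K. Let each equilibrate and acquire a T1 measurement and a shift measurement one straight after the other. Do the series spinning slowly and again at 50 kHz, and revisit the first point to see whether anything has drifted.

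Judge the absolute temperatures and the spans separately, because one can agree while the other doesn't. If both are close enough for the error bar you want, carry on with your T1 scale.

If they aren't, go over the referencing and the recovery fits. After that, run neat methanol in the same probe, keeping the settings, spinning rate and gas flow unchanged. Measure the distance Δ between the hydroxyl and methyl peaks in ppm, and use T = 409.0 − 36.54Δ − 21.85Δ² to get kelvin. A span that matches one of the KBr spans supports that span, though it doesn't verify methanol's absolute readings.

Use the supported span as your starting choice and describe the disagreement in your paper. If all three conflict, fit the polymer data three times and quote the range of activation energies.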